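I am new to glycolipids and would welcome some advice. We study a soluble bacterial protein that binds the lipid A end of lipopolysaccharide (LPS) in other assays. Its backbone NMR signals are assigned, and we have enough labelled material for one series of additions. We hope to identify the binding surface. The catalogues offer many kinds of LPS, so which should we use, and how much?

Choose well-purified smooth LPS. Truncated, rough versions retain lipid A, but without the O-antigen they disperse badly and may give a false negative, even with detergent present. Using your protein's buffer without detergent, start near 0.1 mg/mL and aim for 0.8 mg/mL, where shifts may be mappable though small and unsaturated. Advance only while peak heights hold relative to the LPS-free sample. Entire domains sometimes vanish at 0.2–0.5 mg/mL, most likely by joining micelles. Commercial preparations remain unproven for such mapping, so see whether the shifted residues are structural neighbours.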